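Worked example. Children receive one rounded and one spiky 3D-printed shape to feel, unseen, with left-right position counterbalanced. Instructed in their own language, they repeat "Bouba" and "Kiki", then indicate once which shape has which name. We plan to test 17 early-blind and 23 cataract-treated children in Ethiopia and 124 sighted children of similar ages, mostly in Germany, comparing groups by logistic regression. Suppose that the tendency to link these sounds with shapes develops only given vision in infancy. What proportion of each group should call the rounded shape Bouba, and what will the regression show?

Let's start with what one answer records. Naming either shape fixes the other, so each child gives us a single binary choice. With no sound-shape association, we expect 50% to call the rounded shape Bouba. A child might give the first name to whatever is on the left, but counterbalancing cancels that on average.

What else could produce 50%? Not understanding the task would, and visual history here largely coincides with country, language and schooling. To explain the whole gap, though, those differences would have to abolish the effect in sighted Ethiopian children. The association occurs across many languages, and this is a simple task explained in the child's own language, so some weakening is more plausible than abolition. Any sighted Ethiopian participants give us a direct check, since they should still score above chance.

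Could the cataract group have acquired the association anyway? That would require useful form vision in infancy, through partial or later-developing cataracts. If their cataracts were dense and congenital and treated after infancy, this should be minor. Even if four of the 23 responded like sighted children, at a rough 80%, the group's expectation would rise only to about 55%.

So under our supposition, we expect about 50% in both the early-blind and cataract-treated groups, meaning eight or nine of 17 and eleven or twelve of 23, each with a standard error of 10 to 12 percentage points. Sight gained after infancy would not restore the association. Sighted children should be well above chance, at roughly 75 to 85%. Taking 80% and using them as the reference, the regression should give both other groups coefficients near −1.4, or odds ratios near 0.25, with standard errors around 0.5. Each contrast will probably be significant, with roughly 75 to 85% power, while the early-blind and cataract-treated groups should not differ detectably.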